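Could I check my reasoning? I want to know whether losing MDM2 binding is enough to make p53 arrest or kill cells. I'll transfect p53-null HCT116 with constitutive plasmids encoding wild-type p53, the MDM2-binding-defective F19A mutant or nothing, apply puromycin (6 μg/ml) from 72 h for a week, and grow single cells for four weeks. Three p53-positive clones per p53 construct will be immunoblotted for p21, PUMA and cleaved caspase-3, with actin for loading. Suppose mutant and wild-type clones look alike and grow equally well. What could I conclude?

At first sight, matching blots and growth would say that losing MDM2 binding isn't enough to make p53 arrest or kill cells. But think about which cells you get to examine. Arrest or apoptosis would set in within a few days, and you're collecting clones after more than five weeks. Any cell that responded would never form a colony. The survivors are likely to express little p53, carry an inactivated construct or have a weakened downstream response, and a p53 band doesn't exclude those. Constitutive wild-type p53 also suppresses growth, so both arms pass through that filter. You could therefore get similar, healthy clones even if the mutant killed nearly every cell expressing it.

I'd use inducible constructs, establish lines with expression off, then induce to near-endogenous levels and measure p21, PUMA, cleaved caspase-3 and cell cycle profiles over 24 to 72 hours. Check the mutant's transcriptional activity too, since F19 lies in the transactivation domain.

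As planned, you could conclude only that some clones tolerate the construct. Whether losing MDM2 binding is sufficient would remain unanswered.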